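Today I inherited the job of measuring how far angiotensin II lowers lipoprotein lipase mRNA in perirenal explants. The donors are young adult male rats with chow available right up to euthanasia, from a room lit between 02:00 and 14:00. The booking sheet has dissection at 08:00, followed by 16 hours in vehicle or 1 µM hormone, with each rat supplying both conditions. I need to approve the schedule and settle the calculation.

The usual approach is to dissect first thing, which can hide this response when it means collecting near lights-on, while the relay protein phospholipase C β4 is low even in fed rats. Our lights come on at 02:00, though, so 08:00 is already six hours into the light phase, and these animals are never fasted. That concern doesn't apply. I'll approve the booking as written, normalize lipoprotein lipase Ct to the reference gene, subtract each rat's vehicle value from its treated value, and report fold change as 2^(−ΔΔCt).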